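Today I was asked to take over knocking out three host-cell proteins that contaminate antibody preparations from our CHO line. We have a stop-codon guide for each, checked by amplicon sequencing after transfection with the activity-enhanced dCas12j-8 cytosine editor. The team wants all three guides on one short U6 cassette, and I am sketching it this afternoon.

The customary design adds tRNAs or ribozymes because RuvC-dead Cas12j cannot process arrays in vitro, but that underestimates what happens in cells. In HEK293T, plain three-guide arrays roughly match single guides, and editing survives omitting the HDV ribozyme. I will therefore simply alternate repeats and spacers. Hamster cells remain an open question, so I will measure each site against single guides and their mixture, holding editor and total guide DNA fixed. I will consider processing elements only if the array trails the mixture beyond replicate noise.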